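A domain swap in the fly receptor Robo3 is meant to prevent its cleavage. In cultured cells, cleavage continues for unknown reasons, while binding to a partner that raises surface levels disappears. Weak signalling could then be wrongly blamed on blocked cleavage.

A mutation in yeast's origin recognition complex does stop ATP hydrolysis as intended, but also impairs DNA binding in stringent assays. Both designs disturb structure that serves another job.

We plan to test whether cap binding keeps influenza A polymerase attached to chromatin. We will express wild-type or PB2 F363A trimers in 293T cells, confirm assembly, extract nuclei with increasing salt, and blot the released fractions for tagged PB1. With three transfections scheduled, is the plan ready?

Match the parts:

- The intended losses are cleavage, hydrolysis and cap binding.
- The unintended losses are Robo3's partner, DNA binding and RNA polymerase II (Pol II) association.
- The misleading readouts are weak signalling, faint DNA binding and, possibly, easier extraction.

F363A assembles but loses most Pol II association, probably contributing to its fourfold faster diffusion. An effect on extraction is only suspected, but would falsely implicate caps.

First compare endogenous Pol II per complex in PB1 pull-downs, and choose a mutant that retains it. F404A keeps both Pol II and normal mobility. Like the Robo3 swap, however, it may miss its target, since labs disagree about its defect. Confirm loss of cap binding and cap-dependent transcription before interpreting unchanged extraction or mobility.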